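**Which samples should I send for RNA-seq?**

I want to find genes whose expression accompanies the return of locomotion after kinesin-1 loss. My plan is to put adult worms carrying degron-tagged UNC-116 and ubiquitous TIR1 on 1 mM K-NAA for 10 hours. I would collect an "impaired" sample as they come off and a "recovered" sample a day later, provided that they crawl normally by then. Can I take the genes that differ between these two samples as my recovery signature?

**Best answer**

Not with those labels. After such a pulse, kinesin-1 returns slowly, and worms that crawl normally the next day can be swimming much worse than they did at removal. Your contrast could mix recovery of one behaviour, failure of another, continued depletion and a day of ageing.

Run a cheap pilot before sequencing. Move the worms to auxin-free plates, then blot UNC-116 and score both crawling and swimming at removal and 24 and 48 hours later. Keep scoring swimming even if it starts out normal. Include untreated worms of the same strain and pulsed TIR1-only worms, matched for age, and sort out any decline in those controls first.

If the protein stays low, try a shorter pulse or lower dose, checking that you still get a defect. Whether late swimming failure reflects prolonged shortage or lasting damage is unresolved, so don't annotate genes as damage responses on that basis.

Sequence each chosen time point alongside its controls. Reserve "recovered" for samples in which both behaviours match controls, and label those with little motor as partially depleted.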